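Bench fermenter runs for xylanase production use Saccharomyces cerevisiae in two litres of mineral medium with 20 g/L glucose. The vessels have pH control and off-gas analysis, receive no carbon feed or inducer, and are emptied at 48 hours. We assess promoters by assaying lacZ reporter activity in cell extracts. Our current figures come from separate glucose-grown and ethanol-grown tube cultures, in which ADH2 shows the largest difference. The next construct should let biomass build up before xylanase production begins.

Figures from ethanol tubes come from cells adapted to growing on ethanol. Fermenter cells must instead run out of glucose and switch to the ethanol they have made. In mineral medium, ADH2 expression after this switch can fall short of the tube value by a factor of about thirty. Restricted protein synthesis may be responsible, but the cause is unsettled. Base the choice on a fermenter time course.

1. Make SSA1 the lead candidate and HXT7 the second. Both rise across the switch, but SSA1 peaks at around two days and HXT7 at around one. Reverse the order for a 24-hour run, and carry ADH2 only for comparison.

2. Integrate each lacZ fusion at the same site with the same terminator, so that copy number cannot distort the ranking. Add a TEF1 benchmark and a reporter-free strain for background.

3. Run the real medium, inoculum and pH settings. Do not substitute rich medium or add ethanol, because ADH2 can perform well there and the ranking may change.

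4. Sample during early growth, roughly every four hours around the switch, and onward to 48 hours. Use the fall in carbon dioxide output as a cue, and confirm it with glucose and ethanol assays, since timing differs between strains.

5. Divide reporter activity by total extract protein and subtract the reporter-free value. This stops increasing biomass from looking like induction.

6. Favour low early activity together with high absolute activity during production. A large fold change can still mean little enzyme, and a stable reporter can persist after transcription stops.

7. Put xylanase behind the best two promoters and compare growth and titre, because a strain may grow well simply by producing almost nothing. Assay early samples too, as production stress can turn SSA1 on prematurely. The case for SSA1 rests on limited fluorescence data, so let this product test decide.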